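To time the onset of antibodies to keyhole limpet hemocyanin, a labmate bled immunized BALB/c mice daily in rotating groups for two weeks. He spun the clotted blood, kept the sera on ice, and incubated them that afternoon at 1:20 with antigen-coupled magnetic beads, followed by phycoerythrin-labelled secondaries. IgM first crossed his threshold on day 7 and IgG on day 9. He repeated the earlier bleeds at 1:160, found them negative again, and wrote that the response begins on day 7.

The repeat at 1:160 does not secure that date. Fresh serum carries active complement, which appears to obstruct secondary binding and can cut bead signals roughly two- to tenfold. Dilution eases this for abundant IgG, but it also thins out scarce IgM, which can read negative throughout. Later bleeds can stay positive despite suppression.

He should give undiluted aliquots 30 minutes at 56°C, and no longer, then assay them beside untreated portions at twofold steps between 1:20 and 1:160. Early, peak and unimmunized sera should all be included. Interference is indicated if heating multiplies the signal clearly more in immunized mice than in negatives. This comparison matters because the effect has not held in every laboratory or system.

Provided heating sharpens the distinction and blank beads remain low, he should redo all fourteen days with heated serum, most likely at 1:20. Positivity then means exceeding the mean plus three standard deviations of about 25 negatives heated and diluted alike, for each isotype. Any days still negative should be reported as not detected.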